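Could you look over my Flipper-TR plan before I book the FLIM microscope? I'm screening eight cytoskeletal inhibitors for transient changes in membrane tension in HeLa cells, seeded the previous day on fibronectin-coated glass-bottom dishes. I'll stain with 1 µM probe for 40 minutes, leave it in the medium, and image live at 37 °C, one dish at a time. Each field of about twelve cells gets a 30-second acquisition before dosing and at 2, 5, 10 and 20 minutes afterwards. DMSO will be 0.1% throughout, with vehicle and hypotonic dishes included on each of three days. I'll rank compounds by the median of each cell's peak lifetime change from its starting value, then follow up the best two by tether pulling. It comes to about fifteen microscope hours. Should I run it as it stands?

Flipper-TR lifetime reports how tightly lipids pack around the probe, so I'm wondering what else could shift it after dosing. Solvent, temperature drift and repeated illumination all could, but your DMSO is constant and the vehicle dishes get the same handling and light. Lipid composition also matters, although comparing each cell with itself removes standing differences. A drug could still reorganize lipids within twenty minutes, but tether pulling is an independent test of whether a hit is mechanical.

Could you miss a real response? Something finished within a minute would escape, but your spacing is reasonable for inhibitors that must enter cells and remodel the cytoskeleton. Thirty seconds usually gives enough photons when pooled per cell, and the hypotonic dishes will show whether the system responds. Leaving the probe in is fine because it barely fluoresces in water.

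What about which membrane supplies the photons? Some probe may reach endosomes over the hour, and internal membranes generally have shorter lifetimes. If an inhibitor makes cells round up, a whole-cell average could shift simply because the optical section contains a different mix of membranes. Vehicle wouldn't reproduce that, and it could cost you one of only two follow-up slots. That risk seems worth handling, and it needs no extra imaging.

Then there's the peak statistic. Taking the largest of four changes gives a nonzero answer even from noise, but every compound gets the same four chances, and your vehicle dishes show where that floor lies. For a shortlist, that is adequate.

I'm fairly confident the fifteen hours will be well spent, so book them and run the acquisition as written. When you analyse it, fit lifetimes from a plasma membrane mask redrawn at each time point, so that a change of shape is less likely to pass for a change of tension.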